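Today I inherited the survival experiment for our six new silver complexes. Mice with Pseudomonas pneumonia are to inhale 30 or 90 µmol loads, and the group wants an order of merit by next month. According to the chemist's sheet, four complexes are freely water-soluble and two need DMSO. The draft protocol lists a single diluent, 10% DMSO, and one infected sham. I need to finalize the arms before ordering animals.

One diluent looks tidy, but I would be assuming that DMSO shifts every arm equally. With soluble silver, it seems able to remove most or all of the high-dose advantage. I could conclude that 90 µmol is too much when it works well in water, and my sham would give no warning. That effect is not firmly established, so I must measure it here.

I will put the soluble four in sterile water. The other two get the lowest common DMSO percentage that holds 90 µmol in solution. That means two concurrent infected shams.

I also want the soluble four in DMSO, purely as bridges. Both doses would take eight arms. If I can afford only four, they go at 90 µmol, since agreement at 30 could falsely reassure me.

For each bridged dose, I will compute (treated minus sham survival in DMSO) minus (treated minus sham survival in water), with a confidence interval. Unless those intervals exclude a meaningful difference, the group gets two rankings, one per vehicle.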